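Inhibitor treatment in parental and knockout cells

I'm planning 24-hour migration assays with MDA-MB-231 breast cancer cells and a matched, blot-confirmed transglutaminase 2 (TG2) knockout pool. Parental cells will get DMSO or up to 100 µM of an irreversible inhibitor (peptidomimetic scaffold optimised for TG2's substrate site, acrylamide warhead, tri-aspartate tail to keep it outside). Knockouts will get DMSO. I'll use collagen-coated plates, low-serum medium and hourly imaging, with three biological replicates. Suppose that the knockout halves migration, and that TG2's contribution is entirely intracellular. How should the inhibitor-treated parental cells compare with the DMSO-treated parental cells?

I need to separate what each intervention reaches. The knockout removes TG2 both inside and outside the cell, whereas the inhibitor should reach only the external pool. If TG2's contribution is entirely intracellular, the relevant enzyme remains untouched.

Could the compound slow migration by hitting another transglutaminase? The family shares its catalytic cysteine and neighbouring residues, and 100 µM is a generous dose. However, acrylamide is a weak electrophile that depends on the scaffold to position it, and this scaffold was optimised for TG2's substrate site, which is less conserved. Another family member would have to be present outside these cells, active, substantially inhibited and important for movement on collagen. Low serum supplies little factor XIII, so I find that combination unlikely.

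Could enough inhibitor get inside over 24 hours? Irreversible inhibition does accumulate, but the tri-aspartate tail makes passive entry very slow, and material taken up by pinocytosis stays mostly in endosomes and lysosomes. Leakage or tail cleavage would have to inactivate much of an abundant, continually replenished cytosolic pool to mimic the knockout. I would expect at most a small effect at the top dose.

I therefore expect inhibitor-treated parental cells to migrate essentially as fast as parental cells given matched DMSO, near 100% of control across the dose range, while the knockouts sit near 50%. That contrast is what an intracellular role for TG2 predicts.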